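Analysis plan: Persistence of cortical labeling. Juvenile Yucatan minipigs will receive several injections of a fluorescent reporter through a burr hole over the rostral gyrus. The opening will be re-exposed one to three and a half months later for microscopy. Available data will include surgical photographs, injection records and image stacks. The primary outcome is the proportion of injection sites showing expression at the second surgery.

A site will be scored only after its cortex has been located and exposed. During this interval, skull remodeling covers the lateral cortex while the medial cortex remains visible. Simply dividing visible spots by injections would therefore count buried sites as expression failures.

1. Placement will favor later access. Sites will lie in the medial half, separated front to back, with clearance from the sagittal sinus and its veins and room for the objective. For fixed targets, the hole will be positioned to put the target medially.

2. The surface will be protected from adhesions. With the table 30–45 degrees head-up and end-tidal CO2 at 33–35 mmHg, a flat, transparent silicone disk will be inserted 5–10 mm beneath the dural edges and glued to the dura. Injections will pass through it.

3. Baseline records will include a vessel map and each site's distance from the rim. A separate rigid polypropylene ring will line the hole to limit ingrowth, and the skin will be closed over it.

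4. At follow-up, vessels will be matched and medial sites imaged first. A wholly opaque field will prompt a search for a membrane under the disk, followed by membrane removal and disk replacement.

5. Every missing site will be traced along its vessels to the rim. The surgeon will extend the opening laterally, resecure the disk and check fluorescence.

6. Sites will be classified as positive, exposed but negative, or unassessable. The outcome will be positives divided by the sum of positives and exposed negatives. Unassessable sites will be reported separately with their original positions.

7. Rim distances will be remeasured to guide later placement. Support for the medial rule is qualitative, with no established margin and no certainty about central sites. Its direction will be verified afresh if breed, age or skull location changes.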